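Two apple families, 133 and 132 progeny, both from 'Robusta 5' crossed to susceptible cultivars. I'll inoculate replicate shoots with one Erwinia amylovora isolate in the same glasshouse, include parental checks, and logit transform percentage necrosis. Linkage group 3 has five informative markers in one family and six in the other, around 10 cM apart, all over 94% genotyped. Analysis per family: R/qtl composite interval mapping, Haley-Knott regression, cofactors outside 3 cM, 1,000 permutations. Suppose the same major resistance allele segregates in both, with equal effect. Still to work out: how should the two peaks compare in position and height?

The two peaks should fall in the same region of linkage group 3, usually within about one marker interval (roughly 10 cM) of each other. They should be broadly similar in height, and both should stand well above their permutation thresholds.

Position should agree because both families track the same allele through meioses in the same parent. The marker sets differ and each family has its own crossovers, so the maxima need not coincide. Compare them against shared markers, since the two maps may start from different points.

Height depends mainly on family size and the fraction of variance explained. The sizes are almost identical, the effect is equal, and the isolate, glasshouse and scoring are shared. As a rough guide, a locus explaining 40% of the variance gives a LOD near 15, and one explaining 60% gives about 26. Sampling, background variance and cofactor choice can easily separate the peaks by several LOD units without implying different effects.

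Could the Haley-Knott approximation move or create a peak? It regresses on expected genotypes, which becomes unreliable with wide gaps, heavy missing data or selective genotyping. Here, with 10 cM spacing and over 94% of calls present, any position between markers is within about 5 cM of one, and its genotype is nearly certain in most seedlings. The approximation error is small beside sampling error, so the planned method will serve for both families.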